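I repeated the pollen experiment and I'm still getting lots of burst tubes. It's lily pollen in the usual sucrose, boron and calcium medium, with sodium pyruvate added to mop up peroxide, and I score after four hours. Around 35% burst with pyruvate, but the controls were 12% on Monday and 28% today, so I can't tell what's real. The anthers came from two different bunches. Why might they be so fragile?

My best bet is variable pollen, since anther age and storage strongly affect bursting. With controls ranging from 12% to 28%, you can't yet blame pyruvate.

Pool freshly opened anthers from one bunch and prehydrate the pollen in a humid box for an hour. Split it between control, pyruvate and sodium-matched NaCl, all at the same pH (about 5.7). Score blind at two and four hours on three separate days. Extra bursting with pyruvate alone could be real, because tubes need some peroxide for wall integrity.

If controls still burst, suspect dilute medium or handling. Make fresh medium, compare 7%, 10% and 12% sucrose, and photograph tubes in their wells, since pipetting and coverslips rupture them. Failing that, try fresh flowers on medium set with 1% agarose.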